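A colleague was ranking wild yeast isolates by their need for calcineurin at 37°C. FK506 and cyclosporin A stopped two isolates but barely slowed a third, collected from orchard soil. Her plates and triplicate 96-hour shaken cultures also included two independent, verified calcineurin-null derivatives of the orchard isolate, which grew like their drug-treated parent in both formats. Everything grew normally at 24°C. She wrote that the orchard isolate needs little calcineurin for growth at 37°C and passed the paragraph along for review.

A hurried verdict that the drugs had missed a strong requirement would misdescribe this isolate and send her after work she has already done.

That worry belongs to cases where a weak drug response is the only evidence. Both compounds must accumulate in the cell and bind their respective partner proteins, so both can inhibit incompletely in one strain despite stopping its relatives. Deletion is then likely to be more damaging. Even a mutant can look deceptively healthy on agar and lose its advantage in broth.

Here, however, two independent null mutants grew like the treated parent. They have no calcineurin activity for a drug to miss, so incomplete inhibition cannot account for their growth. The match also held in shaken cultures, which rules out an advantage confined to plates, and there was no defect at 24°C to allow for.

Her reading is right. She should report the small difference between untreated mutants and untreated parent as the measure of dependence, name the media and temperature, and keep her ranking.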